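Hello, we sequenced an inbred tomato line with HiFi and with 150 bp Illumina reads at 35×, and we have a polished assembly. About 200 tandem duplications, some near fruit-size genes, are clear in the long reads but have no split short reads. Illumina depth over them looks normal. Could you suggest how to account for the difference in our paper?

I would test whether these junctions are recognisable and whether they were read correctly. Normal depth answers neither question, since error-laden reads and other copies contribute to it. In humans, such duplications usually have distinctive but poorly sequenced junctions. That evidence is narrow, so measure the proportions in tomato yourself.

Start with isolated duplications and build each allele with 2 kb flanks. Keep those with the expected size, at least three closely matching spanning long reads and no leftover differences.

Next, slide a 150 bp window across each breakpoint. Align every window to the original reference and to a copy containing just the duplication. A share favouring the copy below 0.3 marks an uninformative junction, while 0.5 or above marks a distinctive one.

Then map your Illumina reads to the alleles and count perfect breakpoint crossings. Your line should be homozygous, so compare with supported homozygous duplications. A large shortfall at distinctive junctions suggests poor sequencing, without identifying a mechanism.

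Finally, simulate matching 35× reads from your assembly. Those junctions should gain support if sequencing is responsible.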